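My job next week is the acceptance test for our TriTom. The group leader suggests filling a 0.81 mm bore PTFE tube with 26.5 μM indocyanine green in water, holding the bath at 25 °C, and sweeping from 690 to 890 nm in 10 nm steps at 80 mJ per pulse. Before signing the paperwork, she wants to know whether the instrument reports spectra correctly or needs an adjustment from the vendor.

Most people would lay the ICG scan over its absorbance curve and blame any gap on the laser. That could fail a perfectly good instrument. With this dye, tube and protocol, the photoacoustic spectrum comes out about 20 nm redder, and the bands found near 720 and 780 nm in a cuvette become closer in height. The tube also images as a ring. I need a test of the scanner that doesn't rest on ICG.

I'll cut four identical tubes and fill them with the ICG, 99.2 mM copper sulfate, nickel sulfate and water. The three absorbers should be matched at a peak optical density of 1 per centimeter, and I'll record each one's cuvette spectrum, A(λ), before scanning all four together.

Cross-sections come first. I expect fairly even discs from the salts and a bright rim from the dye, though even a filled dye tube would still need its spectrum checked.

Next I'll segment each tube and subtract the background, using the water tube as my blank, to get the mean signal S(λ). At each wavelength I'll calculate:

P(λ) = S(λ) × A_copper(λ) / S_copper(λ).

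Copper is forced to agree with itself, so the comparison that decides acceptance is nickel's P(λ) against nickel's A(λ). A scanner-wide spectral error would show there too. If nickel agrees and ICG doesn't, the discrepancy belongs to the ICG sample.

Given a ring and a shift, I'll flush that tube with water and rescan for retained dye. The ring is probably ICG adsorbed to PTFE. The spectral change might come from aggregation on the wall or from the dye's response to strong pulses, and the salts can't separate those. I'd try a different tube material first, then fresh dye at lower energy, neither being a proven cure.

The paperwork needn't wait for that. If nickel matches, I'll pass the spectral test, leave the calibration untouched and keep the ICG curve out of our reference files.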